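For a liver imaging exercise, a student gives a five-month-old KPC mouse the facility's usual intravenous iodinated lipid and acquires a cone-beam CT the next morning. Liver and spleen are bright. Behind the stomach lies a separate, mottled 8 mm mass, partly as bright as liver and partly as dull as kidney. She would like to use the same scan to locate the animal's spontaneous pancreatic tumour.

**1. The agent was Fenestra LC. Should she search for an unenhanced mass?**

No, the mottled mass is her leading candidate. It seems reasonable that a liver agent would miss a fibrotic tumour with little blood flow, yet this one gathers slowly in spontaneous KPC tumours. After a day, parts can match liver. Searching only for dark tissue could lead her to dismiss the tumour as a liver lobe.

**2. How should she draw its boundary?**

She should first follow the liver and spleen through consecutive slices and exclude them by their form and location. She should then enclose the entire remaining mass, with both its bright and dull areas. Selecting only bright voxels would discard tumour that resembles kidney.

**3. What remains uncertain, and how can she check?**

This uptake has only sparse, descriptive support, and adjacent diseased pancreas might enhance too. Ultrasound or dissection can confirm the location. Imaging the removed mass alongside liver, spleen and kidney can confirm that it holds contrast, while histology establishes which parts are cancer.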